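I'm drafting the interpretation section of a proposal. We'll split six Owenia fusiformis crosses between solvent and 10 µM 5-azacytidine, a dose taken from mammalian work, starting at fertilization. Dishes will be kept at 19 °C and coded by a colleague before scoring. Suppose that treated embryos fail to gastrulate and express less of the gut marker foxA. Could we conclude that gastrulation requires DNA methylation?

Reviewers often fear biased scoring, but your coded dishes answer that. The harder problem is that you'd be inferring a molecular change from what a compound does in other animals. Moved to a new species, a drug can lose its advertised activity and remain poisonous, so a dramatic defect is no proof that it acted as intended.

Your argument uses failed gastrulation as evidence both that methylation fell and that the fall mattered. Yet in Owenia, 10 µM 5-azacytidine kills embryos or prevents gastrulation with no detectable drop in methylation. Low foxA could simply reflect arrest. All six crosses could agree and the conclusion would still be unsupported.

Cytidine analogs have to be validated afresh in each invertebrate and stage. Decitabine stops your species at first cleavage. Zebularine is the preferred analog there, though 50 µM yields only about a 4% loss, and it is highly toxic in Nematostella.

I'd write in a side-by-side pilot of zebularine at 10, 25, 50 and 100 µM and GSK-3484862 at 5 µM, noting that the latter's success in Nematostella has yet to be tested in annelids. Measure global methylation in at least three crosses by shallow enzymatic methyl sequencing, with conversion controls. Choose the lowest dose giving a repeatable loss in embryos that still gastrulate, and size the expression study for that loss. Reserve any claim that methylation is required until you have independent evidence, such as genetic disruption.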